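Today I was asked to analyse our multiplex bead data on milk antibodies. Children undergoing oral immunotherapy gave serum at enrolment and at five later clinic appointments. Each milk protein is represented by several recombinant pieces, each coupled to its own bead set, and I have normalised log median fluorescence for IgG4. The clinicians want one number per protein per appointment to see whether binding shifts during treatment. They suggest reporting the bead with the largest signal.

Beads have a ceiling just as spots do, and these children were already sensitised at enrolment. One piece might start at that ceiling, or at a biological plateau, and remain on top while the others catch up. I would then report that nothing had shifted. Seeing the same bead lead at every appointment would tell me nothing about that risk.

I do not know that it happens here, so I will correlate each protein's pieces pairwise across appointments, child by child, and average the coefficients. Bright proteins with no more coherence than those near background deserve the closest look. I will graph their pieces and inspect the raw fluorescence.

If I find a stationary top bead over changing ones, my score will be the average log signal of the full, fixed set of beads. The top bead belongs in it because its binding may be entirely real. Should the average barely move, I will also show that bead and the others separately. Where only one unsaturated piece responds, averaging would dilute it, and the clinicians' suggestion is fine.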